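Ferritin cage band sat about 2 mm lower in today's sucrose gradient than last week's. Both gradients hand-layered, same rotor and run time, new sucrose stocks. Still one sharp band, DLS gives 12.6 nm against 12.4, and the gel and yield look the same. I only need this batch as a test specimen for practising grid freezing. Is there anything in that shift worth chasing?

No, go ahead and freeze. A 2 mm shift is ordinary variation for hand-layered gradients, especially with new sucrose stocks. One sharp band, essentially identical DLS and an unchanged gel and yield all say you have the same particle.

The thing to take care over is removing the sucrose, since it costs contrast and makes ice harder to judge. Dialyse, desalt or use several rounds in a 100 kDa concentrator to get into something like 20 mM HEPES, pH 7.5, with 150 mM NaCl. Give it a five-minute hard spin just before use.

A reasonable starting point is 3 µL at 2 to 4 mg/mL on freshly glow-discharged holey carbon, at 4°C and near 100% humidity. Try blot times of 2, 4 and 6 seconds with everything else fixed. If the ice looks good but the holes are empty, raise the concentration, since ferritin often favours the carbon.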